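Adding users to a fixed stock leaves less for each. That connects two things I've been reading about.

A purified oxygenase can be assayed in cell extract, which provides its partner proteins. Too much enzyme lowers the rate, probably because scarce partners get scattered among incomplete complexes, and a good preparation looks dead.

Likewise, crowded hydroponic Arabidopsis plants yellow less when starved of iron. Yellowing probably depends partly on taking up manganese and zinc, and each extra plant in the container reduces its neighbours' ration of those metals, muting the symptom.

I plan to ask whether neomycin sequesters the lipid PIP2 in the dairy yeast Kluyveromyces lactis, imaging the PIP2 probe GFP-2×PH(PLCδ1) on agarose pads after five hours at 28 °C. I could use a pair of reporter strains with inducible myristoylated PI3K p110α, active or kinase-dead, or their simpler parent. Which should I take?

My detector and my treatment need the same sites, so one may starve the other. The probe could hoard PIP2 as surplus enzyme seems to hoard partners, leaving neomycin underfed like a crowded plant. I'd wrongly call it inactive.

In baker's yeast, labeling survives active neomycin, probably through such shielding. The remedy doesn't follow from my reading: it helps to lower PIP2 partway, which p110α does. That needs checking in Kluyveromyces, so I'll take the pair, tune induction to intermediate labeling, and score each with and without drug. Sequestration should give a bigger fall with active enzyme, and greater growth inhibition in probe-free cells carrying the milder, soluble version.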